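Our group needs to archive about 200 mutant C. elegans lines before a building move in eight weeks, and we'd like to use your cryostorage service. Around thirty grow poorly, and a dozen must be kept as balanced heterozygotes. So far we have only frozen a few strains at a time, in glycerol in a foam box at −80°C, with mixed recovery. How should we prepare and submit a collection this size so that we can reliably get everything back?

Send the collection in batches of about fifty, difficult strains first, finishing by week five to leave time for repeats. Confirm dates and submission format with us now.

For each line, prepare two or three clean, just-starved 6 cm plates rich in L1s and L2s. These stages survive best, so staging probably explains your mixed recovery. Give slow growers extra plates. Start balanced lines from verified heterozygotes, and list their identifying phenotypes alongside strain names, genotypes and growth temperatures.

Request at least four vials per line in 15% final glycerol, cooled at about 1°C per minute and split between two locations, preferably in liquid nitrogen. Have one test-thawed, and try trehalose with DMSO for any failures.

Keep your live plates until each thaw yields fertile animals with the right phenotype and segregation.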